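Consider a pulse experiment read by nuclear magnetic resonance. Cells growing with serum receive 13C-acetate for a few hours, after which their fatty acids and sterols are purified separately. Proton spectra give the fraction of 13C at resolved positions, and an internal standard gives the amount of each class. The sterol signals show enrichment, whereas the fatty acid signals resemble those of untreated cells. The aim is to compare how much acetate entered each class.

Let a pool contain C carbon atoms at harvest, of which T came from fully labelled tracer. The remainder has natural 13C fraction b. Its average 13C fraction is then [T + b(C − T)]/C, so the excess is (1 − b)T/C, or approximately T/C. The same reasoning applies at each position.

Scavenging raises C without raising T. At equal T, a pool ten times larger therefore shows a tenth of the excess, and ranking enrichments fails to rank incorporation.

Let d be the smallest excess distinguishable from control scatter. A flat signal establishes only that T is below roughly dC, which can be large. Estimate T and C independently, and change tracer if T/C approaches d.

With 14C, background is negligible, so total counts follow T regardless of C. Feed [1-14C]acetate, separate the classes, and calculate:

Incorporation rate = fraction dpm / (medium dpm per nmol of total acetate × hours × cell number).

This gives retained label only. Compare it with the bound, in matching units, to test whether dilution can explain the flat signal.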